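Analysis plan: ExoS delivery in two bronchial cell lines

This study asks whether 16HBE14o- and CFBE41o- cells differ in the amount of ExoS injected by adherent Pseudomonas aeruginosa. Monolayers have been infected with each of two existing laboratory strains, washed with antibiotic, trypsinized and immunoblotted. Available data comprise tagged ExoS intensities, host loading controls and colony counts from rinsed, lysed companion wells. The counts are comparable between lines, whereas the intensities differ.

The companion wells were lysed whole, so their colony counts combine surface and intracellular bacteria. Comparable totals can conceal a severalfold difference in a small intracellular population. Because ExoS within or secreted by that population is shielded from trypsin, uptake alone could account for the intensities. The primary analysis will therefore compare ExoS with separately counted internal and external bacteria.

**Sampling.** Chamber slides will receive the same medium, inoculum and infection time as the blotted cultures. An additional set will be stopped before cell rounding.

**Staining.** Intact cells will receive an antibody against the bacterial surface. Following fixation and permeabilization, all bacteria will be labeled in a second channel, with further stains for the tag and actin. Bacteria visible only in the second channel will be classed as internal.

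**Scoring.** Approximately 150 cells per condition, drawn from independent experiments, will be scored for both classes. Tag accumulation around internal bacteria will be recorded as suggesting intracellular secretion.

**Comparison.** Between-line ratios will be computed for ExoS, internal bacteria per cell and external bacteria per cell. Neither total nor external counts will serve as a correction, since division does not remove internally derived signal.

**Strains.** Each strain, and any added treatment, will have its own blot and counts because effectors influence uptake. We will plot ExoS against internal counts and examine whether bands converge wherever uptake does.

**Target modification.** RalA mobility will be assessed in the same lysates. Disagreement with ExoS intensity will be taken as a warning that the band may not reflect effector reaching its substrates.

**Interpretation.** With negligible or matched uptake, differential injection will be considered a reasonable explanation. If ExoS follows uptake, we will report increased cell-associated effector accompanying increased internalization. This correlative design cannot quantify effector retained in bacteria or rule out a coexisting injection difference.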